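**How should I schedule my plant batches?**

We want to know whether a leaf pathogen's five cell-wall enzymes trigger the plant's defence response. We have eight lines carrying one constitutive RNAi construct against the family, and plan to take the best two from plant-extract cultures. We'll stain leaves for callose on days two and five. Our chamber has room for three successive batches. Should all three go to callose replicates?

**Best answer**

Your schedule assumes that an intervention reaches its whole target group somewhere you haven't looked. When reach is uneven, the missed members get counted as something they aren't. Small tracer injections in developing mouse cortex miss the earliest-born neurons, so treating every unlabelled cell as the other class can reverse the apparent birth order.

You would be counting five genes as silent. If some are active in leaves, their enzymes could still provoke callose, and you would underestimate the family's role. More replicates would only make that underestimate more precise.

Even with a constitutive construct, targets silenced in extract can escape in leaves or rise above wild type, possibly through cross-regulation among relatives. Spend batch one choosing lines. Inoculate all eight, wild type and an empty-vector control, with at least three biological replicates, and harvest on both staining days, checking that these cover each gene's induction. Measure the five transcripts separately against stable fungal references. Then use the remaining batches for callose with the best independent lines, saving tissue to confirm knockdown each time.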